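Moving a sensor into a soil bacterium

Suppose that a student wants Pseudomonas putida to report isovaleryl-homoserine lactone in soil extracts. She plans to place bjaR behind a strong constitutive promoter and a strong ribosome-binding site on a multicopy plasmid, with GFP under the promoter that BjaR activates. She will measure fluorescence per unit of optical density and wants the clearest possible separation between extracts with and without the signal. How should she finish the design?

Generous activator expression seems to guarantee full induction, yet in E. coli it makes a poor BjaR sensor. With J23100 on a high-copy plasmid, BjaR activates transcription even without inducer. Exchanging its B0034 ribosome-binding site for B0033 reduces this leak about tenfold and roughly quadruples induced output. Both gains come from making less BjaR, although why output rises is unsettled. The price is that half-maximal induction takes about four times as much inducer, a loss that the S107R substitution reverses.

These benefits are unproven in P. putida, which may need stronger translation, so B0033 is her starting point. She should install it ahead of bjaR, preserve the ATG start and leave the reporter untouched. She should then measure fluorescence and optical density at zero, working and saturating inducer, including the strong-site version, an activator knockout and cells lacking the reporter. Background above autofluorescence that persists in the knockout calls for work elsewhere, such as the reporter promoter. Provided the signal holds at the concentration expected in her extracts, she should adopt the weak site.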